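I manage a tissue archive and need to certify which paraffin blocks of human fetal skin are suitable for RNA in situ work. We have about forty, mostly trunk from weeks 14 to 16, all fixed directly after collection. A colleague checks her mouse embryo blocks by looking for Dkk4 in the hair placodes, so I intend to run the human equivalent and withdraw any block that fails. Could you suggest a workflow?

That rule could make you withdraw every good block. Mouse placodes are rich in Dkk4, whereas directly fixed human fetal skin is expected to give only background, however well its RNA has survived. Even a DKK4 band from extracted RNA would not predict visible staining.

Grade the blocks with standard housekeeping and negative control probes. Add EDAR or SHH to establish which contain placodes with detectable RNA, and base certification on those results.

For borrowers who want DKK4, prepare a separate reference block. Incubate fresh fetal skin on filters at 37°C for roughly 20 hours, using DMEM, 5% fetal bovine serum, WNT3A at 250 ng/mL and RSPO2 at 500 ng/mL. Embed it beside a vehicle-treated piece. Expect obvious induction in the first and slight signal in the second. If both are empty, check the probe and growth factors.

The human observations are still few, so try this reference beside your best blocks. When it stains and their EDAR-positive placodes do not, catalogue DKK4 as below detection and keep the blocks.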